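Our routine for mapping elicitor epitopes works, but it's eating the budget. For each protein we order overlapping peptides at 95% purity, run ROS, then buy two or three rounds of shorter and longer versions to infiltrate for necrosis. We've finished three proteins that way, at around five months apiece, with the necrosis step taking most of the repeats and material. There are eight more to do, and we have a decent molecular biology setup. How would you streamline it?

I'd move the necrosis mapping to carrier fusions. Free peptides can trigger ROS yet fail to kill where the same sequence on a carrier does, which may explain your repeats.

Use agroinfiltration, assuming your plant tolerates it. Clone fragments behind a PR1a signal peptide in a Golden Gate binary vector, using annealed oligos for short ones. Each variant then costs little, a round takes two to three weeks, and repeats need only another culture.

Format won't matter for every elicitor, so first test your three ROS cores and their inactive neighbours this way, beside the free peptides and His-MBP fusions from E. coli. Infiltrate those fusions uncleaved, starting at 1 µM, with an identically purified carrier control. If agroinfiltration picks up the cores that kill in either format, run all eight full-length proteins together, then build nested truncations from both ends of the positives in one batch. Compare them on the same leaves at an OD600 of about 0.3, alongside full-length and empty vector controls. Fusing short fragments to a tagged carrier such as mCherry lets you check that negatives were expressed.

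Keep ROS on synthetic peptides, but order crude material at the smallest scale and tile only the active region. Retest hits before trusting them, since impurities can interfere. Reserve 95% purity for the final one or two peptides per protein and an inactive control. Confirm ROS with those and necrosis with fusions, reporting each minimum with its format and dose because their boundaries can differ.

If your plant agroinfiltrates poorly or the pilot favours His-MBP, map with the purified fusions. For full-length proteins that give ROS but no necrosis, go straight to crude tiling.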